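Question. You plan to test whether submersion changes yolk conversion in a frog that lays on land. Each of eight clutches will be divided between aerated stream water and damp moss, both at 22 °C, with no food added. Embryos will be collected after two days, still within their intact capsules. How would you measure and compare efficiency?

Model answer. Differences between mothers are the obvious worry, but every clutch contributes to both treatments.

The design relies on withholding food, which fails as a guarantee of fasting wherever animals can reach an incidental supply. Hatched larvae in apparently clean water can fill their guts and defecate within two days while siblings on land remain full of yolk, so their size cannot be credited to yolk without a gut inspection. That requires access to the microbes and debris outside. These embryos stay enclosed throughout, and so have none.

The ordinary yolk budget therefore applies. Sample each clutch at the split and again after two days. Remove the capsules, separate yolk from body, and dry both to constant mass. Divide the gain in dry tissue by the loss of dry yolk for each clutch and treatment, and compare treatments within clutches.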